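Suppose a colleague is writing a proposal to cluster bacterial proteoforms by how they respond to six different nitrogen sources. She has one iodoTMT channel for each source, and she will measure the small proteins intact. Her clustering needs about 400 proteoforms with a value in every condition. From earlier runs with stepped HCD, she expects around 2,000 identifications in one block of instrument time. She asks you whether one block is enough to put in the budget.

Her budget depends on how many identifications come with six numbers attached. So multiply three things: identifications, the fraction with a cysteine to label, and the fraction of those showing every reporter.

For small bacterial proteoforms, call the second factor 0.4. You might assume the third is nearly one, as it is for peptides. But whole proteins hold on to their reporters at the energies we use for sequencing. With HCD stepped at 30/40/50%, think one quarter. Now 2,000 × 0.4 × 0.25 gives her 200 profiles. They may be perfectly accurate, and she is still only halfway there.

What should she change? She should hit each precursor twice, gently with 25% CID to name it, and hard with 80% HCD to measure it. Identifications might drop to 1,400, but completeness climbs to about 0.6. That predicts around 340 profiles, much better and still short.

So tell her to adopt both scans and budget for extra depth, such as fractionating the pool. And since these factors are rough, have her measure them in a pilot before fixing the price.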